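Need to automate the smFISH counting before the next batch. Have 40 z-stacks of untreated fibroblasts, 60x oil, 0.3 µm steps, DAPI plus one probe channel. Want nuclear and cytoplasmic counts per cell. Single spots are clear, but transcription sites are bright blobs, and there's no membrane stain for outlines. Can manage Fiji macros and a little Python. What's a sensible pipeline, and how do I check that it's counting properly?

I'd use Cellpose for outlines and Big-FISH in Python for counting, since its example notebooks cover both single spots and bright clusters.

1. Segment nuclei from a DAPI projection. For cell outlines, give Cellpose a smoothed probe projection plus DAPI, as background fluorescence often shows the cytoplasm. Correct mistakes and exclude cells cut by the border.

2. Detect spots in 3D, entering your pixel size, 300 nm steps and starting radii of 150 nm laterally and 350 nm axially. Choose a threshold where counts plateau, and hold it across identically acquired images.

3. Call transcription sites as nuclear objects above roughly three times the median single-spot integrated intensity. Report them separately, dividing their background-subtracted intensity by that median to estimate nascent RNA equivalents.

4. Assign the remaining spots to compartments and export counts and overlays. Projected masks count RNA above or below the nucleus as nuclear, so use 3D nuclear masks if that fraction is central.

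To validate, hand-mark about 20 cells spanning dim and bright fields, aiming for precision and recall above 90%. Check that single-spot intensities form one peak, transcription sites rarely exceed two per nucleus (four after replication), and shifting the threshold by 10% barely changes counts. Include a no-probe control next time.

If outlines fail, draw them in Fiji, which is manageable for 40 stacks, and add a spectrally separate whole-cell stain to the next batch.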